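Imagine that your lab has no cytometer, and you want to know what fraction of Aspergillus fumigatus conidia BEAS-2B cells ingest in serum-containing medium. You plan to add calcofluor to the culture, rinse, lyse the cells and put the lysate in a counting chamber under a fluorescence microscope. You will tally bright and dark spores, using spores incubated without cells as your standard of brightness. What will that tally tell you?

It won't establish who got in. By flow cytometry, most conidia in these cultures score as unstained while still outside, even against a matched cell-free standard, and your tally makes the same inference from darkness. So borrow a confocal. Stain the spores before adding them, fix after coculture, and outline the cells with fluorescent wheat germ agglutinin. Take z-stacks through whole cells, because one slice can fool you. Then count the spores enclosed in three dimensions, and report them as a percentage of all those associated with cells.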